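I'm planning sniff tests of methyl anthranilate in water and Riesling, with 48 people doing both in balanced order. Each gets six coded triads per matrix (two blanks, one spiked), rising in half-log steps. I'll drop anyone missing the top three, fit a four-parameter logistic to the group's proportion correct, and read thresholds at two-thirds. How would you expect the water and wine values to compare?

I start with what reaches the nose. Methyl anthranilate is moderately hydrophobic, so the roughly 12% ethanol in Riesling should hold a little more of it in solution. More importantly, in water I would be picking out a grape-like smell against almost nothing, whereas in wine all three glasses already smell of ethanol, fruit and flowers. Both effects push the wine threshold up, and I expect masking to do most of the work.

I wonder whether the wine's acidity could trap the amine as a nonvolatile ion. Its conjugate acid has a pKa of only about 2.2, though, so at pH 3.1 roughly a tenth is protonated. Losing even half would shift the threshold by less than one of these 3.2-fold steps, so this is a minor contribution.

Next I consider the exclusion rule. Dropping people who miss the top three levels removes the least sensitive, and if more are dropped in wine, the gap will narrow. It would take a sizeable share of the panel to hide a severalfold difference, which is unlikely if the top concentrations are clearly detectable. Six levels span about 300-fold, enough to cover both transitions if sensibly placed. I would compare the same retained people in both matrices and report how many were dropped.

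The readout itself makes sense to me. Guessing gives one-third correct, so two-thirds is halfway from chance to perfect performance. With the lower asymptote held at one-third, it means the same thing in both liquids.

I would therefore expect the wine curve to lie to the right of the water curve, with a threshold several times higher. My rough estimate is three- to tenfold, or one to two concentration steps, with the exact ratio depending on how aromatic the Riesling is.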